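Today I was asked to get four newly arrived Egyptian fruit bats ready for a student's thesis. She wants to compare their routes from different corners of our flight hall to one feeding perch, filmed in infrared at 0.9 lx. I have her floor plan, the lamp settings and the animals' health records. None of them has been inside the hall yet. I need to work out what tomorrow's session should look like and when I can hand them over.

First I will turn the lamps up to about 28 lx. Using her setting straight away is tempting, but newcomers may fail to learn the perch's whereabouts in light that would suffice once it is familiar. They probably need to see the hall to memorise it. After a bat scores 80% on two consecutive days, I will drop to 0.9 lx, move nothing, and train it back to that mark. That second pass is my handover point. The evidence is sparse, so I will chart each animal's progress.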